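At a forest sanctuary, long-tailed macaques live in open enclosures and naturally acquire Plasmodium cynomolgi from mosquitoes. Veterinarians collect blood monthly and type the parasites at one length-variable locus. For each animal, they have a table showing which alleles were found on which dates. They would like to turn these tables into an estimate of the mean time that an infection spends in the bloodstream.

Mosquito-borne cynomolgi leaves dormant liver stages, whose relapses can carry the allele already seen in blood. The consequences follow in four steps.

1. With detection probability q, an infection spanning three visits gives three positives with probability q³.
2. Three short episodes, each spanning one visit, give that record with the same probability. The record alone cannot separate one 90-day infection from three 30-day episodes.
3. The choice therefore leans on the model's relapse process, duration distribution and priors. In vivax, such models tend to favor splitting.
4. Splitting divides similar infected time among more episodes and requires extra relapses, so estimated duration and time to relapse both fall.

The fitted mean is thus a probable lower bound, and the truth may be far above its credible interval. The threefold illustration is not a correction factor.

Carrying this over to macaques needs checking. Simulate monthly records using Weibull durations with mean d, shape k and scale d/Γ(1+1/k). Vary k, q and relapse rate, and take d to several times your estimate. Refit with unchanged priors, and retain every d that yields estimates resembling yours.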